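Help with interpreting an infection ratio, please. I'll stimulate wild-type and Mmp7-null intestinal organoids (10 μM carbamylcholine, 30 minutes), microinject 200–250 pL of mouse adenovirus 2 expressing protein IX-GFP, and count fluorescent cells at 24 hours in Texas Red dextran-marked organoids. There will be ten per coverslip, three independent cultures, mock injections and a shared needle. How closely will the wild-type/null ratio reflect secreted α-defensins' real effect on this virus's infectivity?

Mouse Paneth cells need MMP7 to convert pro-α-defensins into active peptides. Carbamylcholine triggers granule release in both genotypes, but only the wild-type lumen receives mature defensins, and microinjection puts the virus directly into that enclosed space.

Could GFP on protein IX distort the encounter? It would have to substantially change defensin binding or its consequences. The known determinants of adenovirus sensitivity lie in the major capsid proteins (hexon, penton base and fibre), which remain intact, whereas IX is a minor cement protein. Any general fitness cost of the tag applies to both genotypes and cancels in the ratio. It is therefore unlikely to create a difference, and the tagged virus is the one you are asking about anyway.

The ratio should be a good measure of the secreted defensins' net effect. The shared needle keeps doses comparable, dextran identifies injected organoids, and 24 hours mainly captures initial infection. Calculate wild-type/null GFP-positive cells per injected organoid for each culture, giving three replicates. Below one means neutralisation, and above one means enhancement.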